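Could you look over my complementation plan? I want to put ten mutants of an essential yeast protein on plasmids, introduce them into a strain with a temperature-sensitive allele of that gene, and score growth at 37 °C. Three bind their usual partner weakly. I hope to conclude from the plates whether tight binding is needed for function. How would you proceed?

Screen as planned, but weak binders can look worse there than with the resident protein depleted. It may still compete for the partner, or your mutants may be heat-sensitive. If your protein self-assembles, the resident copy can hide defects too, so recheck good growers in that case.

Labs get differing results, so test your key mutants in a depletion or deletion strain, confirming the protein's loss by blot. Plate at 37 °C and normal temperature. Call recovery only in cooler conditions heat sensitivity. If the hosts disagree at 37 °C, trust the one lacking the resident protein.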